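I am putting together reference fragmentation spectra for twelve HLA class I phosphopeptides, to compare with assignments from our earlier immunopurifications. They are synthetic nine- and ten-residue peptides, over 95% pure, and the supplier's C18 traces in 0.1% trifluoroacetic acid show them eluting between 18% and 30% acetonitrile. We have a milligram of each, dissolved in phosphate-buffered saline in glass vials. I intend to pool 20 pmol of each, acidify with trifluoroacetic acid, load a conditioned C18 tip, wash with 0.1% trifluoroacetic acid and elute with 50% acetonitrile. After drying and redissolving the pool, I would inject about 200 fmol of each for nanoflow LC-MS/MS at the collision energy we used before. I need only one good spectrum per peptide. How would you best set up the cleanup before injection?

Your peptides are in phosphate-buffered saline, so the cleanup has a real job to do in keeping involatile salt away from the emitter. The main risk with phosphopeptides is that the phosphate makes some too hydrophilic to stay on C18 during the wash. Your supplier's traces answer that for these particular molecules. In the same acid, all twelve needed at least 18% acetonitrile to elute, so they should hold in an aqueous wash, and none needed more than 30%, so 50% should release them comfortably.

Capacity is not a concern either. The pool contains 240 pmol, or about 0.3 µg, whereas an ordinary tip holds a few micrograms. The buffer will consume some of your acid, but the small volume of stock needed for 20 pmol carries very little. Phosphorylated serine, threonine and tyrosine are all stable through brief acidic handling and drying.

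Could removing the buffer cost you anything? Free phosphate occupies sites on glass and metal that can otherwise bind phosphopeptides, so the clean pool may be somewhat more prone to sticking, including in the LC flow path. Such losses matter most for trace amounts and multiply phosphorylated sequences. You are drying picomoles and injecting 200 fmol of each pure peptide, where a modern instrument usually needs only a few femtomoles. Even a 90% loss should leave a usable spectrum, and uneven recovery does not alter how a peptide fragments. A twelve-component mixture also leaves plenty of time to select each precursor.

Phosphopeptide enrichment would add handling losses with almost nothing to enrich against, and a graphite cleanup would address a retention problem that your traces have ruled out. With a hundred injections' worth in the pool and a milligram of each in reserve, an isolated miss is cheap to repeat.

I would run the C18 cleanup exactly as you have described it, making sure the load is below pH 3, and inject at your earlier collision energy. I think it very likely that you will get all twelve spectra.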